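A signal with several sources overstates whichever one you name it after. Take free cysteine in cell extracts. Analysts cap it with a reagent before measuring it, but capping also draws cysteine out of a reversible complex with pyruvate. The figure called "free" therefore includes material that was bound.

Or take iron oxide nanoparticles treated with warm citric acid. Some of their iron dissolves, yet an elemental assay counts it all, so you believe you have more particles than you do. The chemistry differs, but both measurements include too much.

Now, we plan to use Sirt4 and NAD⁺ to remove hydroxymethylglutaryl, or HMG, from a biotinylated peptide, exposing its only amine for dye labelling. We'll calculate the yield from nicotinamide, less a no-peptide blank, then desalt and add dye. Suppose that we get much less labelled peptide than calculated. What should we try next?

Our yield is another inclusive number. Nicotinamide from NAD⁺ that is merely hydrolysed joins the count, like the bound cysteine or dissolved iron. We could blame the dye for missing amines that were never exposed.

In fact, HMG peptide, good substrate though it is, drives Sirt4 to hydrolyse NAD⁺, and a peptide-free blank never sees this. On slender evidence, expect about four deacylations per ten nicotinamides, where acetyl peptide gives about ten. So before changing the labelling, quench starting and final aliquots with equal volumes of 0.5% trifluoroacetic acid. Measure both peptide forms by LC-MS against standards, and recalculate labelling efficiency from the product actually present.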